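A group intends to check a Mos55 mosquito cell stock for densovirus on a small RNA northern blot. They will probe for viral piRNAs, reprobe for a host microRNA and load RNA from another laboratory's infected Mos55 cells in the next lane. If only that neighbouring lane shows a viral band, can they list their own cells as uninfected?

Assuming that the blot responds linearly, the viral band has intensity B = k × L × S, where k is detection efficiency, L is the amount of RNA loaded and S is the abundance of the targeted small RNAs. The neighbouring lane checks k, and the microRNA checks L. A blank therefore shows that S is below the detection limit.

Getting from there to "uninfected" requires a further assumption, that every infected stock has appreciable S. This is false for densovirus in Mos55. One RT-PCR-positive stock can have abundant viral piRNAs while another has no viral small RNAs detectable by sequencing. A blot looks for those same molecules.

The test must therefore bypass S. Divide total RNA into untreated, DNase I-treated and RNase A-treated portions to distinguish transcripts from carried-over viral DNA. Prepare random-primed cDNA and amplify two viral regions plus a host gene, with known-positive, no-template and no-reverse-transcriptase controls.

The group should list the stock as undetermined until this is done, and accept two agreeing viral products with sound controls as infection, however blank the lane.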